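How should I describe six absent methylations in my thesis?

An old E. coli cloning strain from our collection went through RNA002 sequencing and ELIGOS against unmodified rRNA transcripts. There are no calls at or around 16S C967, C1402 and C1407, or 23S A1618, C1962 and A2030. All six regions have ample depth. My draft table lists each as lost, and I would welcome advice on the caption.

Claiming six losses would overstate your evidence, because five of those positions normally go uncalled in wild type too. Mark the three m5C sites, m4Cm1402 and m6A1618 as undetermined. Only A2030 is normally visible, despite sharing its chemistry with A1618, so caption it as a candidate loss or reduction of RlmJ methylation. Check whether its error rate approaches the unmodified control's, and verify it by oligonucleotide mass spectrometry. This pattern has not been uniform across labs, so test it on identically processed wild type before submitting.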